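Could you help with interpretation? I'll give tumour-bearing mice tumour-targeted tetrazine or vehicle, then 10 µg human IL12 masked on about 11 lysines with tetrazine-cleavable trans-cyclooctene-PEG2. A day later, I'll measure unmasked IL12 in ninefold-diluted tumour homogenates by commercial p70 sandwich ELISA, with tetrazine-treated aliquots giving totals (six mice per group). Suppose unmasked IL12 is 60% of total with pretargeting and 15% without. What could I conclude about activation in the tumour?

A p70 sandwich ELISA gives a signal when both its capture and detection antibodies can bind the IL12 heterodimer. It distinguishes masked from unmasked cytokine only to the extent that the modified lysines disrupt one of those epitopes. Trans-cyclooctene-PEG2 is a small group, so it is reasonable to wonder whether intact prodrug would bind anyway and be counted as activated.

Your vehicle group puts a limit on that. If the antibodies ignored the masks, those samples would read nearly the same before and after tetrazine treatment, giving a ratio close to 100%. Instead, tetrazine raises their signal almost sevenfold. Intact prodrug therefore gives at most about 15% of the signal of released IL12, and less if some of that background is spontaneous unmasking. Both groups receive the same prodrug, so this cross-reactivity cannot explain the rise to 60%.

It also barely changes the estimate. If all the background is recognition of intact prodrug, the unmasked fraction with pretargeting is (60 − 15)/(100 − 15), or about 53%. If all of it is real, spontaneous release, the unmasked fraction is 60%, of which 45 percentage points are added by pretargeting. Because each tumour is compared with its own total, differences in how much IL12 reached individual tumours largely cancel.

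You could conclude that pretargeting substantially unmasks the prodrug, with roughly 53–60% of the recoverable tumour IL12 in unmasked form a day after dosing, compared with at most 15% without it. This assumes the usual quenching of leftover tetrazine at homogenization, so that the samples reflect the tumour at harvest. Report the measured 60% and 15% as ELISA-detectable fractions of total, showing the six individual ratios per group and a confidence interval for the difference.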